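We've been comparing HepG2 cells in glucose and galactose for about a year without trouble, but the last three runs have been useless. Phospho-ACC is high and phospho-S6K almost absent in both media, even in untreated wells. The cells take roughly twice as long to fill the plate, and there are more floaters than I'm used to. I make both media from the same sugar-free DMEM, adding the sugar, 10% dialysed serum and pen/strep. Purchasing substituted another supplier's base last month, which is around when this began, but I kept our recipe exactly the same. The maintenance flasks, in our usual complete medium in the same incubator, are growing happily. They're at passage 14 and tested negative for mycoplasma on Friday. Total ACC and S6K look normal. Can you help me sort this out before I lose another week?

Check the new base for glutamine. If the old one included it and this one doesn't, your recipe now starves both groups, explaining the poor growth, active AMPK and low mTORC1. Missing pyruvate is next likeliest. Compare bicarbonate too, and confirm the dialysed serum lot hasn't changed.

Restore whatever is missing to the old levels, typically 4 mM glutamine and 1 mM pyruvate. Today, plate cells in both sugars with no addition, glutamine, pyruvate or both, alongside complete medium. Blot tomorrow, and expect growth to improve within two or three days.

If the formulations match or nothing rescues, test another serum lot and a fresh bottle of base separately. Order the original base now as your fallback, and exclude those three runs.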